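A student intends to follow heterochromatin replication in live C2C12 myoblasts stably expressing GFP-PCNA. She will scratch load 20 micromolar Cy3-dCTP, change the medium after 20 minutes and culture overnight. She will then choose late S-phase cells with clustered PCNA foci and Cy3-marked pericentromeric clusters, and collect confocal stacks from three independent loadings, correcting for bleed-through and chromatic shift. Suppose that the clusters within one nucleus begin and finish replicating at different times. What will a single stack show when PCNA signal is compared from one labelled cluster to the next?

This approach relies on heterochromatin forming resolvable bodies that keep their label. Mouse C2C12 cells suit it well, since their pericentromeric satellite DNA gathers into large chromocentres. Cy3 incorporated during loading stays in the DNA, and an overnight culture allows many labelled cells to reach the next late S phase. Cy3 thus marks the clusters, while PCNA reports current replication.

The GFP tag could conceivably misplace PCNA, but it would have to exclude the protein from some active clusters, or retain it at finished ones, to create a false pattern. GFP-PCNA generally follows replication sites faithfully in stable, normally cycling cells, and any tagging bias should affect all clusters in a nucleus similarly.

The brief labelling pulse could also favour clusters with similar timing. However, each takes far longer to replicate than the pulse lasts, so clusters at quite different stages will be marked.

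A single stack should therefore show uneven PCNA signal among labelled clusters. Some will carry bright foci within or around them, others will have partial or weak signal, and some may show only nucleoplasmic background. A PCNA-negative cluster could be either waiting or finished, and distinguishing those states requires time-lapse imaging.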